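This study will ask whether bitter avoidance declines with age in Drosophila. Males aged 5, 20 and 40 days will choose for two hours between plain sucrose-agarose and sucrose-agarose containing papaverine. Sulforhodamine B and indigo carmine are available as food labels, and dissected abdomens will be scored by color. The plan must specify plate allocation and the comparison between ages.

At every age, label the papaverine food with sulforhodamine B (0.5 mg/mL) and the plain food with indigo carmine (0.25 mg/mL), without reversal. Indigo carmine appears to lose visibility over time when the food contains papaverine, so reversed plates could miss bitter meals and overstate avoidance, even after averaging.

This allocation confounds dye with food, which matters more for absolute avoidance than for differences between ages tested alike. We will estimate dye preference on separate red-versus-blue sucrose plates for each cohort and report it beside the age comparison.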